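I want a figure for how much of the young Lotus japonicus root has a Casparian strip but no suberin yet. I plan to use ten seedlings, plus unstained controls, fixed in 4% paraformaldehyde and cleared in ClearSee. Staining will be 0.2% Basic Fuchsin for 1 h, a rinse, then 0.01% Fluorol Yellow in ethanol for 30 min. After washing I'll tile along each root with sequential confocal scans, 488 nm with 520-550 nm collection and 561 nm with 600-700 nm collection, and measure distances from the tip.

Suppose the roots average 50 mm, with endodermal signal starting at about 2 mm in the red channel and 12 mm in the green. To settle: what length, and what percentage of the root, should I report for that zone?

If the final figure were wrong despite clean unstained controls, one of the two onset positions would have to be misplaced. Those controls reveal autofluorescence, but cannot show what each dye labels or whether it survives processing.

One possibility is that the dyes label each other's polymer or leak between channels. The supposed result argues against this. Between 2 and 12 mm there is red endodermal signal without green, so neither Fuchsin leakage nor Fluorol Yellow binding to lignin is producing appreciable green signal there. Conversely, Fluorol Yellow leakage cannot explain red signal where green is absent. Sequential excitation and separated collection windows further limit crosstalk. Any red signal from suberised walls beyond 12 mm would move neither boundary.

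Another possibility is dye loss. Ethanol can extract some Fuchsin, and prolonged washing in detergent-rich ClearSee can weaken Fluorol Yellow, making either onset appear late. However, red signal at 2 mm shows that even young strips retain dye, and an earlier true onset could add at most 2 mm. The green boundary is more sensitive to faint staining, but each 1 mm error changes the result by only two percentage points. Erasing the zone would require missing suberin over a full centimetre while detecting it immediately beyond, which is unlikely in cleared young roots washed briefly in water and imaged promptly. A root stained with Fluorol Yellow alone would provide a simple check.

The zone should therefore be reported as about 10 mm long, extending from 2 to 12 mm behind the tip, or about 20% of the 50 mm root. It is best described as having a Casparian strip but no detectable suberin, with its end defined by the first Fluorol Yellow-positive endodermal cell, since suberisation usually begins patchily. The final values should be calculated for each root and then averaged.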